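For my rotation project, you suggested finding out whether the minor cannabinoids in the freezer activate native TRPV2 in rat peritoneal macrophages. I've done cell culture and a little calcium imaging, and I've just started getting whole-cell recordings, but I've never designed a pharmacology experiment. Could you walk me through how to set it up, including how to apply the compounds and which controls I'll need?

Screen by calcium imaging first, then confirm the best one or two compounds by patching. Cannabinoids have several targets, so most of the work is showing that a response comes from TRPV2.

1. Plate resident peritoneal cells on coverslips, rinse off nonadherent cells after two hours and use them the next day. Load with 2 to 5 µM Fura-2 AM for 30 to 45 minutes. Leave out probenecid, which activates TRPV2.

2. Get a positive control working first, using 10 to 30 µM cannabidiol. If it's weak, combine it with 100 µM 2-APB, and check your solutions on TRPV2-transfected HEK cells.

3. Check the freezer stocks' age and solvent. Ideally, make 30 mM DMSO aliquots and dilute just before use, keeping DMSO at 0.1% throughout. Use glass reservoirs, PTFE tubing and serum-free saline, because cannabinoids stick to plastic and protein. Rinse the lines with ethanol, then saline, between compounds.

4. Perfuse at 1 to 2 mL/min at constant temperature. Record two minutes of baseline, three of compound and five of wash, then apply ionomycin to confirm that the cells can report calcium. Screen at 10 and 30 µM, with one compound per coverslip.

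5. Run vehicle and cannabidiol coverslips daily. The vehicle switch also catches responses to flow.

6. Retest hits in calcium-free saline to check for influx, and with 10 µM ruthenium red or 100 µM tranilast. Neither blocker is specific, so TRPV2 knockdown is the strongest test if time allows. Then run 0.3 to 30 µM in half-log steps.

7. Patch with a caesium-based internal and ramps from −100 to +100 mV. Look for an outwardly rectifying current reversing near zero. Washout and block help distinguish it from leak.

If a hit's currents are too small or slow for a concentration curve, we can try one drug-free heat ramp to about 60 °C at 5 °C/s, then run the series at 42 °C. The ramp sensitises rat TRPV2, and the warmth helps slow responses plateau. This may not carry over to macrophages, so we'd start in HEK cells expressing rat TRPV2, one cell per coverslip, with identically heated vehicle and untransfected controls.

Use at least three rats, counting each animal as one replicate, and report both response size and the percentage of cells responding. Before calling a compound inactive, try it with a low dose of 2-APB, since it may sensitise the channel without opening it alone.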